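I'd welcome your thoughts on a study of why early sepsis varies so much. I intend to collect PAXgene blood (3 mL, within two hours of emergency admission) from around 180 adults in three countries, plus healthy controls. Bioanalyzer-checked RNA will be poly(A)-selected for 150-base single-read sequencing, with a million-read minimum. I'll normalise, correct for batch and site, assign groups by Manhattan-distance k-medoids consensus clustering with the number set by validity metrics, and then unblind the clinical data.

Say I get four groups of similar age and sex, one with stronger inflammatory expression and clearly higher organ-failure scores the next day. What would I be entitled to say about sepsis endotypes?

Let's start with what the sequencer counts: polyadenylated RNA from all the cells in the tube. That includes reticulocyte globin, which could take roughly half or more of our reads. At the million-read floor we might keep only a few hundred thousand useful ones. We would miss scarce transcripts, but broad inflammatory programmes are abundant enough to survive that loss.

What else gives an inflammatory signal? More neutrophils, especially immature ones, and fewer lymphocytes will do it, alongside activation within cells. That contribution is probably substantial in sepsis. It is still part of the host response, so it limits our claims about mechanism while leaving the association intact.

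Now let's imagine there are no distinct endotypes. K-medoids would still return groups, and another algorithm or distance might cut the patients differently. If we were dividing noise, however, groups formed without clinical data should have similar organ-failure scores the next day. Ours don't. To erase that finding, another method would have to scatter the inflammatory group's core, whereas it is much likelier to move borderline patients or merge neighbouring groups. A continuous severity gradient could give our result, though, so the number four is less secure than the association.

We could therefore report four candidate endotypes detectable within two hours of admission, including an inflammatory one associated with worse next-day organ dysfunction that age and sex don't readily explain. We would not yet have shown that these are discrete disease mechanisms, that they predict more than admission severity and blood counts do, or that they need different treatments.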